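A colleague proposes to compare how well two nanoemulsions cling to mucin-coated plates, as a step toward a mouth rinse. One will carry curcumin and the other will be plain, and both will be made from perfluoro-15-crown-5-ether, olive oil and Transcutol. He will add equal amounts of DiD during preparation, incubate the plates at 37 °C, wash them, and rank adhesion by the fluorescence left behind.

The ranking assumes equal brightness, and equal dye additions don't ensure it. A curcumin emulsion of this type can give less DiD fluorescence than a plain one, while DiR stays comparable.

He should prepare both versions with DiR, at least twice each, from one stock on the same day and with his final recipe. After storing them alike, he should read them together, neat and through four twofold dilutions in water, looking for a signal ratio of 1 within batch variation. Since both dyes fade over days at 37 °C, he should also test his incubation against aliquots at 4 °C.

Why would DiD be dimmer when its peaks are so far from curcumin's? The cause isn't known. Curcumin might quench it because DiD is spectrally nearer than DiR. The dimmer emulsion might instead contain less intact dye, owing to curcumin or, with so little replication, to chance in preparation or storage. The comparison is useful in either case, so he should adopt DiR and run the plates once it passes both checks.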